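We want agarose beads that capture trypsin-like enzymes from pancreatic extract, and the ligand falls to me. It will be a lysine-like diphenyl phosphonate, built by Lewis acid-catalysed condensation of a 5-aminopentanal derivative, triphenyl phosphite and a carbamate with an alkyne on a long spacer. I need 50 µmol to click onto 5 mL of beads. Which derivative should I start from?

Beads aside, I am asking a chain with two mutually reactive ends to stay open in acid. If its protection is acid-sensitive, the catalyst may expose enough reactivity for it to form a ring, and then little remains for coupling.

For aminopentanal, the mono-Boc form cyclises, and the di-Boc form condenses in 5% yield or less, possibly because it loses a Boc to the Lewis acid. I doubt that a longer spacer on another component would change that. I'd be left short of ligand and suspecting the spacer.

My choice is 5-azidopentanal, which gives about 60–70% with a simple alkynyl carbamate. A small trial will show whether mine behaves similarly. As the azide could explode, I'll use a shield and won't distil it. For this phosphite I need catalytic copper(II) triflate in dichloromethane, 16 hours at room temperature, and no reductant that might start cycloaddition.

Next comes polymer-supported triphenylphosphine in THF, with water, for about 72 hours. That must precede bead coupling, or the ligand's own azide could click to its alkyne. I'll filter and confirm azide loss by infrared before adding any beads.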